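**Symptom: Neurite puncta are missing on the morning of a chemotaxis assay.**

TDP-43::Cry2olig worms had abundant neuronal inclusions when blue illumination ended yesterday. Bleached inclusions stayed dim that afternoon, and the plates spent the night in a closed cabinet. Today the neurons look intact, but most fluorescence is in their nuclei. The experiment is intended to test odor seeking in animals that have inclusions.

The inclusions probably dissolved. This can happen around twelve hours after lights-off despite immobility at six, because brief bleaching measurements miss slow loss.

Repeat with illumination ending on the assay morning. Start immediately, finish within six hours, and confirm inclusions in siblings.

Laboratories report differing outcomes, so time your own strain. Count inclusions in separate cohorts at 0, 1, 6, 12, 16 and 24 hours, subtracting age-matched dark controls. Schedule future assays before that corrected count drops. Today's animals can tell you only about recovery.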